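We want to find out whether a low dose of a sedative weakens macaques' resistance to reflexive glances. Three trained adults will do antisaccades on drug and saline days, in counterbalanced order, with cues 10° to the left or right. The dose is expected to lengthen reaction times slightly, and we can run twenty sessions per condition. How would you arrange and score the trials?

Most people would ask first about practice across sessions, but your counterbalancing spreads that over both conditions.

I am more interested in the fact that your treatment changes when the response is made. When errors cluster at a particular moment, anything that shifts responses away from that moment improves the total, even if the underlying weakness is unchanged or worse. In macaque gap tasks, gaze is most often captured about 100 ms after the cue. Your sedative might carry saccades past that period and so seem protective. It might also make the animals lose track of the rule, which would look like poor resistance. Overall accuracy adds capture, lapses and timing together, so a real effect could even cancel out.

Compare drug and saline at equal cue-to-saccade times. After about a second of fixation, turn off the spot as permission to move, even if no cue has appeared. Flash the cue for 100 ms, interleaving gaps of 100 and sometimes 200 ms with zero-gap and overlap trials. Keep the earliest responses, and aim for several thousand trials per animal and condition.

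The evidence across labs is mixed, and the drug's effect is unknown, so pilot both conditions to see whether a dip appears and 70–170 ms is well sampled. Then compare the dips and the times at which accuracy recovers to 75%. Read lapses from each condition's own plateau, sampling beyond 300 ms if the drug curve is still climbing.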